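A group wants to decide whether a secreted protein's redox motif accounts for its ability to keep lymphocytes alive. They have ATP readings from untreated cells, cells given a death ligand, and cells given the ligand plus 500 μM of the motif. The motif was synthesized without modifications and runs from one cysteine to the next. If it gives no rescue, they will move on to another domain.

Each reading arises from both protection and any injury the peptide causes. Assuming independent effects, observed survival equals the fraction surviving the peptide times the fraction surviving the ligand in its presence. A small first factor hides even perfect protection. Free-ended terminal cysteines can make it small, although the capped peptide may protect, so expect toxicity here. Because evidence is limited, measure that factor with peptide alone at 10 to 600 μM. Before abandoning the motif, retest it acetylated and amidated, which better mimics the protein, at doses leaving about 90% viability or more.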